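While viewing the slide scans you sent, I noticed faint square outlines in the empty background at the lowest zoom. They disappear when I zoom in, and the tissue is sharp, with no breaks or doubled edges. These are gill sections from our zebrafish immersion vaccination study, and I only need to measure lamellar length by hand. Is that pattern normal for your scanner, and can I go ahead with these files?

Yes, go ahead. Faint squares in blank background are common in whole slide scans, usually from slight shading differences between tiles or compression of the overview image. Sharp tissue without breaks or doubled edges means there's no sign of a stitching error that would affect length.

When you measure:

- Check that your viewer has read the microns per pixel value, and use one zoom throughout, such as 20x or 40x.
- Trace from base to tip, following any curve, and use only lamellae sectioned along their full length.
- Take about 20 lamellae per fish from the middle of several filaments, blind to group, and analyse one mean per fish.

If you ever find a step across a lamella, skip it, and request a rescan only if it recurs.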